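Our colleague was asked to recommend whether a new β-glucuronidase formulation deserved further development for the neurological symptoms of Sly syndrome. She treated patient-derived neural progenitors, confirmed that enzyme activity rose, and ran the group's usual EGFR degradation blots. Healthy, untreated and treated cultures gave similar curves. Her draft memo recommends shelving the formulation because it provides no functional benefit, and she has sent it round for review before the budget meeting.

A degradation curve describes one receptor's journey in one cell state. Sly syndrome neurons can handle EGFR normally yet fail to degrade the lipid-raft receptor CAR (coxsackievirus and adenovirus receptor). Enzyme can correct that failure, while progenitors may never display it. Her assay contained no deficit to repair, so even an excellent formulation would have looked useless.

The decision should wait for a comparison of healthy, patient and treated patient neurons. She should stimulate separate wells with EGF or, for CAR, recombinant canine adenovirus type 2 fiber knob, choosing harvest times that give clear loss in healthy neurons. For each receptor, she should calculate 100 × (receptor/actin after stimulation) ÷ (receptor/actin at baseline). LC3-II would supply a separate measure of response.

If untreated neurons retain CAR and the formulation restores its loss, the memo's argument fails. Continued retention would be a meaningful negative for that endpoint. Because the evidence for this pattern is slim, she must first establish that her own line has the defect.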